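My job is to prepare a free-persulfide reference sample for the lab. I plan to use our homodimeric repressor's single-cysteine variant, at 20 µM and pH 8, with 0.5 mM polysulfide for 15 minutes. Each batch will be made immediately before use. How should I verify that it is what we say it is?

Decay in storage is the obvious worry, but nothing will be stored. What bothers me is that I would normally identify something this delicate by reacting it with something else, and that reaction might alter more than I intend. Putting metals back into SOD1 can oxidize its cysteines while the metal and activity checks look perfect.

My natural choice, a maleimide-PEG (MalPEG) shift, could reassure me just as falsely. Polysulfide can crosslink such a variant completely, yet labeling leaves DTT-reversible PEGylated monomer, probably by splitting a sulfur bridge. I could certify a covalent dimer as free persulfide.

So the shift will count as evidence of added sulfur, and an unlabeled aliquot must tell me the original form. I'll run that aliquot beside one given 1–5 mM MalPEG and one given MalPEG then excess DTT, all unboiled on non-reducing SDS-PAGE. I'll also look for +89 Da after iodoacetamide trapping, and reject any batch with appreciable dimer in its unlabeled lane.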